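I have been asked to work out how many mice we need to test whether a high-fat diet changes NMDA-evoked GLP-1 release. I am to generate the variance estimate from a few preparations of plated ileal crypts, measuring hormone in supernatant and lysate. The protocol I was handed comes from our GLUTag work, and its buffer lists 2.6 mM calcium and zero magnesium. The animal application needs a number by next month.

My variance estimate will be useless if it mostly reflects crypts floating away. Zero magnesium unblocks the receptor and suits GLUTag cells, but established crypts can detach quickly despite the calcium. That would distort percentage release and hence the mouse numbers. I will restore 1.2 mM Mg²⁺ to washes and stimulations. The warning is only anecdotal, so I will try 0.6, 0.3 and 0.1 mM in full-length mock stimulations, counting marked fields before and after. I will adopt less only if attachment, LDH leakage and secretion match 1.2 mM, and then estimate variance.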